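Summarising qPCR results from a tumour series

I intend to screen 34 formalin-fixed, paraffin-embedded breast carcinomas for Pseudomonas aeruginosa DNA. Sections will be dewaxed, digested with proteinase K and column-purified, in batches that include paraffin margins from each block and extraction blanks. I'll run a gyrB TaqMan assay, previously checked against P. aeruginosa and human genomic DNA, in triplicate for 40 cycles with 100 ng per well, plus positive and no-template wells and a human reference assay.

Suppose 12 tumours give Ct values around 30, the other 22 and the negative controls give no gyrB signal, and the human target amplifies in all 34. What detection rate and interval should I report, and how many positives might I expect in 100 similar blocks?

My first thought is contamination, since Pseudomonas DNA turns up in water and reagents. But the paraffin margins, extraction blanks and no-template wells cover the wax, kit and mix, and all are negative. Could blanks recover contaminants poorly because they lack carrier DNA? Ct 30 suggests very roughly a hundred or more copies, so the difference would have to be large. Also, 22 tumours supply that carrier, meet the same reagents and remain blank. I don't find background contamination a convincing explanation.

I also wonder about fixed DNA amplifying less well than the positive control. The human target amplifies in all 34, and the positives sit several cycles clear of the detection limit. Trace amounts could be missed, but hiding comparable loads would take roughly a fiftyfold or greater extra loss in the negatives, which nothing here suggests.

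I would report P. aeruginosa DNA detected in 12 of 34 tumours, or 35%, with a Wilson 95% confidence interval of about 21% to 52%. In 100 similar blocks tested the same way, I'd expect about 35 positives. Allowing for sampling variation in that new series too, a rough 95% prediction range is 18 to 55.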